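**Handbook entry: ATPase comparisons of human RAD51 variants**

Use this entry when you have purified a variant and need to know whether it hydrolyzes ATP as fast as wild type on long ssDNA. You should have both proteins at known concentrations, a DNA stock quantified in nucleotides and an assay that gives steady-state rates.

1. Begin at three nucleotides per protomer. Surplus DNA lowers wild-type activity and can hide a turnover defect approaching twofold.

2. With protein fixed and ATP at 1 mM, test each protein at 0, 1, 2, 3, 4, 6, 10 and 30 nucleotides per protomer. Few buffers have been examined, so locate your own optimum.

3. Compare peak heights, because rates beyond the peak can converge.

4. Compare peak positions, because needing more DNA suggests impaired binding or assembly, while an unshifted, lower peak argues against weak binding.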